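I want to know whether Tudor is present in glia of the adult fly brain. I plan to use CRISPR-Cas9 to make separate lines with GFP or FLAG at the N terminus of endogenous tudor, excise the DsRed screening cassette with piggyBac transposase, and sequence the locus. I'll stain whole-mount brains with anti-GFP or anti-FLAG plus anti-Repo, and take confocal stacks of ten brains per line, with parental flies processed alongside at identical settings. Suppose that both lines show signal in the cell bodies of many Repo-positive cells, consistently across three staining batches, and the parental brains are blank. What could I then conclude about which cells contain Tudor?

Let's follow the signal from the gene to the image. We start at the endogenous tudor locus, so transcription uses its own promoter and enhancers. Excising DsRed removes the cassette that might have disturbed expression, and sequencing confirms that the tag is in frame. A cell should therefore make the tag only when it translates tudor message.

Next we have the protein, where a tag could alter folding, lifetime or location, and both lines share the same tagged end. But how much would have to go wrong? To mislead us about cell type, a bulky GFP and a tiny FLAG peptide would both have to cause accumulation in glia that normally contain essentially no Tudor. Some change in abundance or granule distribution is conceivable, but the same false cell pattern from such different tags is very unlikely. Even a cleaved tag would normally remain in the cell that made it.

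Then we add antibodies, which could stick to something else. The blank parental brains argue strongly against that and against autofluorescence, and two different antibodies give the same result. Finally we assign light to cells. Repo marks glial nuclei, and glia lie tightly against neurons, so a projection could lend them a neighbour's signal. That matters for thin processes, but cell bodies around Repo-positive nuclei can be resolved in individual confocal sections, and blur is a poor explanation for many such cells across both lines.

We can conclude that Tudor is present in many glia of the adult brain, including in their cell bodies. This doesn't show that every glial cell contains it, that neurons lack it, or what it does there, but it answers the question you set with a well-supported yes.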